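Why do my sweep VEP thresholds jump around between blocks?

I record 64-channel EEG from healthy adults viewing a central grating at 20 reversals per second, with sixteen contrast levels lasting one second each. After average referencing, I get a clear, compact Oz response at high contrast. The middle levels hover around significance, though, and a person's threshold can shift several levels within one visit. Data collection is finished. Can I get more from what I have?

Quite possibly. Your middle levels are competing with widespread posterior activity, which average referencing hardly reduces. It can even add artifacts from distant electrodes. Try this instead.

1. Interpolate bad channels, since one can spoil a small reference.
2. Re-reference to the mean of O1, O2, Iz, POz and Oz itself. This is the step that matters. It behaves like a Laplacian, sacrificing some focal signal to cancel what is often a larger share of noise.
3. Average trials at each level, then Fourier transform. Calculate z as the 20 Hz amplitude minus the noise mean, divided by the noise SD, taking noise from 13–18 and 22–27 Hz.
4. Pick each person's highest-z electrode over the top eight contrasts. Don't pool the cluster's waveforms, because they cancel exactly.
5. Working downward, take the last nonsignificant level where at least three of the four before it beat 2.33.

Judge success by z-scores and between-block ICC against your old pipeline, because amplitudes will drop. The evidence is limited and covers only repeats within a visit.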